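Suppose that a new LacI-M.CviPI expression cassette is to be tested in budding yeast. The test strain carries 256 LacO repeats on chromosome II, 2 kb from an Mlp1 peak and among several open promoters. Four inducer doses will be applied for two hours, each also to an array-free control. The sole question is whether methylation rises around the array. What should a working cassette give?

Stray methylation by unbound enzyme need not confuse the test, because every dose has its own control.

The enzyme is, however, stationed beside an anchor, and a restrained probe can miss faraway targets. Arrays this near a nuclear pore attachment detect several-fold to over tenfold fewer distant contacts than those 6–9 kb away, probably because they travel less.

That loss may well occur here, but it can mislead only someone who is counting distant contacts. This test scores the flanking DNA, and local contacts hold steady close to the anchor. A working cassette should therefore give clear local enrichment at a suitable dose. Use the strain as it stands, and choose the dose with the greatest local methylation relative to its control.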